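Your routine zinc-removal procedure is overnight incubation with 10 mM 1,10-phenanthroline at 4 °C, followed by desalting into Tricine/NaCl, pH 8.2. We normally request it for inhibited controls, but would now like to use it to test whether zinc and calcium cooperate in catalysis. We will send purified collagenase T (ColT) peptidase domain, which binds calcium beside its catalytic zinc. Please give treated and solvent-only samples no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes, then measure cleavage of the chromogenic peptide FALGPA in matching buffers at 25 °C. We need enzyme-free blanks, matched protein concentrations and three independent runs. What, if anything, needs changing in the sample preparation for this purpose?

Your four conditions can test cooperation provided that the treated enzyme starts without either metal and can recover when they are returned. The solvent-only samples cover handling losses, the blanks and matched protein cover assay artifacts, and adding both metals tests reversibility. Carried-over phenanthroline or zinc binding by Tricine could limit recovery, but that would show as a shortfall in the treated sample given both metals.

Seeing such a shortfall would not tell us its cause, however. The overnight treatment might also alter the enzyme permanently, which would go unnoticed in an inhibited control. Here it could make all four additions give the same rate even though the native enzyme needs both metals. We therefore need to establish that this particular way of stripping can be undone, and a second chelator gives us both a comparison and a fallback.

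EDTA is the natural candidate because it captures calcium as well as zinc. There is also an empirical reason, which nobody could derive from your design: ColT's loss of activity in phenanthroline can be permanent, while activity lost in EDTA can return when both metals are supplied. Not every group finds this, and why it should happen remains open.

We suggest a small trial of each chelator separately at 10 mM, overnight at 4 °C, beside the corresponding solvent controls. We would desalt, apply your four conditions and compare FALGPA cleavage with that of control enzyme given both metals. Some activity will probably persist without added metal, which is acceptable if the rescue is clear. Only a treatment that proves reversible should go forward to the three runs, because an unrecoverable preparation says nothing against cooperation.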